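In recombinant amyloid-β42 (Aβ42) assayed by calcium influx into single vesicles, the chaperone Bri2 BRICHOS R221E suppresses the activity of the most strongly permeabilising oligomers even after they have formed. BRICHOS also inhibits secondary nucleation, the formation of new aggregates on fibril surfaces. Attributing everything it removes to that pathway therefore mistakes lost activity for evidence of origin.

Added at the start, one molar equivalent of BRICHOS abolishes the strong population's signal, probably by binding it directly. A weakly permeabilising population falls but remains detectable, yet this is the one that behaves as a secondary product. The strong one appears earlier than secondary nucleation predicts, so it probably arises through primary nucleation, which needs no fibrils. It keeps rising until the aggregation midpoint, however, so fibril surfaces may also supply it.

To check your inhibitor, split a sample taken at the midpoint, when both populations are present. Add inhibitor at the working dose (one molar equivalent for BRICHOS) to one half and buffer to the other. Incubate briefly to limit new aggregation. Assay both alongside inhibitor alone, counting populations separately by influx per event. If activity falls, that inhibitor cannot identify origin, so use all three tests below. If it holds, reduced formation is more likely, and you should confirm the route by seeding.

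1. Fit each population's time course together with fibril growth curves across concentrations, such as 2, 3 and 5 µM Aβ42. Allow for primary formation, because secondary-dominated models miss the early signal.

2. Add sonicated fibril seeds at 1.5% or 2.5% of the monomer concentration to favour secondary products, and compare with unseeded reactions. Seeded Aβ42 gives mostly the weak population and little of the strong one.

3. Repeat with an unrelated secondary-nucleation inhibitor, such as the small molecule M1 at 0, 5 and 20 µM with 3 µM Aβ42. M1 shows the opposite selectivity to BRICHOS, reducing the weak population and leaving the strong one dominant.

BRICHOS also preferentially suppresses the strong population of recombinant Arctic mutant Aβ42, though action after formation isn't established there. In brain homogenates from treated Alzheimer's model mice, both populations fall and neither vanishes. Run the split-sample check for other chaperones, antibodies or compounds, and for Aβ40, α-synuclein or tau measured by leakage or toxicity, where inactive and absent oligomers look alike.

Comparing treated with untreated samples is enough to show reduced membrane damage, and standard fibril kinetics still identify which step an inhibitor slows. To assign an oligomer's origin, require the tests to agree. With inhibition alone, report lost activity and leave the origin open.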